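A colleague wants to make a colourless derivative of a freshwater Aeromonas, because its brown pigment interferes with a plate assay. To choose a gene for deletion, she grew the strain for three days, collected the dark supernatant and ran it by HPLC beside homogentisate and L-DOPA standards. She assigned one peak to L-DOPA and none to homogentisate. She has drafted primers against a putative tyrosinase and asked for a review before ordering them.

The primers should wait, because this sample cannot tell her which pathway to disrupt. Free homogentisate (HGA) can peak as browning begins and be mostly gone half a day later, although the broth darkens for another day or more. It probably oxidizes quickly into products that polymerize slowly. Her harvest could therefore lack HGA even if HGA supplied all the pigment. L-DOPA does not settle the matter, since colourless Aeromonas cultures contain it too.

The essential correction is to regrow the strain and collect at the first hint of brown. She should locate that moment by eye or by the absorbance of filtered supernatant at 400 nm, then sample at it and on both sides, no more than 12 h apart. If only one run is available, it belongs to the onset sample, taken without any added wait.

Each sample should be spun at 16,000 × g for 10 min. She should add 100 µL of glacial acetic acid per mL of supernatant, spin again and freeze at −20°C. For analysis, she should dilute threefold in 10 mM acetic acid, filter at 0.45 µm and inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). The eluent is 90% 10 mM acetic acid and 10% methanol at 1 mL/min, with detection at 290 nm for HGA and 260–280 nm for L-DOPA. Spiking with the standards will check the assignments.

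If HGA appears around onset, the gene to delete is hppD, which encodes the enzyme that makes it. Losing both HGA and colour, and regaining both on complementation, would establish the link. If HGA is still missing, she should look earlier and more often before dismissing it. The expected timing comes largely from one high-yielding strain, so her own series must decide where the peak lies.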